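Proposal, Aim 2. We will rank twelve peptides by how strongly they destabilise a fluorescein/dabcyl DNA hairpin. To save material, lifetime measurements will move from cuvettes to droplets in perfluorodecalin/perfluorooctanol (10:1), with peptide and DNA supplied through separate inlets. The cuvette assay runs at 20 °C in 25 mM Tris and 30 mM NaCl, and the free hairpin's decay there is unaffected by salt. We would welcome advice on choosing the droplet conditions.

Review. This aim treats miniaturisation as a way of using less sample, but it also puts the sample in close contact with a second material. An assay can acquire new sensitivities from such contact, and optimisation done without it won't have revealed them.

The new material here is the fluorinated carrier, and the new sensitivity is to ionic conditions. At low salt, the hairpin decays differently in these droplets than in a cuvette. The cause is probably interfacial, though the details are unknown. Since destabilisation will be inferred from decay shape, the peptides could be credited with too much or too little activity. Nor can we assume that the error will be equal for all twelve and leave the ranking intact.

I recommend specifying 150 mM NaCl from the outset, because raising the salt eliminates the discrepancy for the hairpin. Use 25 mM Tris, pH 7.5, and 0.2 mM MgCl2 with it, in the peptide stream as well as the DNA stream. Compare droplet and cuvette lifetimes and amplitudes with and without peptide, and increase the salt in both if they disagree. Also confirm that the peptides still bind at the chosen concentration. If binding requires low salt, try a better-passivating surfactant and repeat the comparison before ranking anything.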